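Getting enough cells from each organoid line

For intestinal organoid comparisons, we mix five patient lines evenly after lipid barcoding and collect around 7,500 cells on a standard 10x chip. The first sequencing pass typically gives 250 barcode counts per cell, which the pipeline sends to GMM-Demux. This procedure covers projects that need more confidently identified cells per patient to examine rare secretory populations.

Ordering more barcode reads is the natural first move, but excess depth can make GMM-Demux, like HTODemux, reclassify genuine singlets as doublets.

1. Postpone resequencing unless background is heavy, because we already exceed the roughly 100 counts usually needed.
2. Calculate detectable doublets from loading to get an independent reference. Here, 6% overall × 4/5 between patients gives 4.8%.
3. Reanalyse with deMULTIplex2 or demux_tags, which hold up better across depths.
4. Compare with that reference and count unassigned cells, since replacements can fail too. Doublets can slip through hashSolo or loosened hashedDrops, while hashedDrops defaults can strand good cells.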